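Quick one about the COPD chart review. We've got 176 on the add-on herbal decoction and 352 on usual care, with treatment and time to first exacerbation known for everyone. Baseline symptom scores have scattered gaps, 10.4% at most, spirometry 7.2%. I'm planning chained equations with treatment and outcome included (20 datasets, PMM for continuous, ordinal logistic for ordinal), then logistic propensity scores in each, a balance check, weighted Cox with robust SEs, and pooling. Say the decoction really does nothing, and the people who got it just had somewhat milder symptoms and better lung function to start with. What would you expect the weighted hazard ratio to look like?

I'd expect it to be close to 1, with a confidence interval that includes 1. The crude hazard ratio will probably flatter the decoction, because its recipients started out healthier, but that advantage comes from symptoms and lung function, which are in your propensity model. Once weighting balances them, it should largely disappear.

Could filling in those same variables leave some confounding behind? It would take badly wrong imputations in a fair share of patients. You have observed values for about 90% or more on each variable, the gaps are scattered, and including treatment and outcome (the event indicator plus cumulative hazard is the usual form) preserves the relationships you need for adjustment. Any leftover bias should be a small fraction of an already modest imbalance. Twenty datasets is enough, too. Even with 10% missing information, the random error from the choice of seed would be roughly 7% of the standard error, or about 0.01 on the hazard ratio.

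Ordinary sampling noise will be much larger. If around half the patients exacerbate, I'd expect an interval of roughly 0.75 to 1.3 around an estimate of 1, so landing at 0.9 or 1.1 wouldn't mean anything. Go ahead as planned, look for standardized differences below 0.1 in each dataset, and pool the log hazard ratios and robust variances with Rubin's rules.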